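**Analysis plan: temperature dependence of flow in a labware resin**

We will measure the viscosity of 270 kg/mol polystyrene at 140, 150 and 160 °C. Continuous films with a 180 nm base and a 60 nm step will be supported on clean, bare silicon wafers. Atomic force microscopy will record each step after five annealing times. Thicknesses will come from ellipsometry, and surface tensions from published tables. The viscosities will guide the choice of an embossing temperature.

Slip would matter on smooth amorphous fluoropolymer, where polystyrene above roughly 100 kg/mol has a slip length of 300–350 nm, scaling with monomer size times entanglement length. Our films sit on bare silicon, where slip is negligible, so the standard no-slip analysis applies.

We will fit ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³] with measured thicknesses fixed and only v free. After confirming that profiles collapse against x/t^(1/4), we will report viscosity at each temperature as surface tension divided by v, without correction or additional reference films.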